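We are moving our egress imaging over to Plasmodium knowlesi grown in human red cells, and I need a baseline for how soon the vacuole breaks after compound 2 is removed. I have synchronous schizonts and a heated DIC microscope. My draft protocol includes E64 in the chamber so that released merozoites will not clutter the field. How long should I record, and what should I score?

Leave E64 out of the chamber that supplies your baseline. In P. falciparum, the vacuole still breaks under E64, but it can take roughly twice as long from washout, with more scatter. Your baseline could therefore include a substantial drug delay.

Start with 1 µM compound 2 for a fixed 4–6 hours, confirming that this hold is reversible in your species. Wash into E64-free medium at 37°C, starting the clock at washout. Begin filming at a consistent time within about 4.5 minutes and run a pilot to about 30 minutes. Shorten or extend later recordings to fit that distribution.

Score vacuole rupture when contrast suddenly drops and the merozoites become distinct and mobile. Log cells that have already burst as rupturing at or before the first frame, and report the fraction that never bursts.

Findings vary between laboratories even for P. falciparum, so check the effect in P. knowlesi by timing vacuole rupture in a separate E64 chamber. Do not halve E64 times to estimate normal ones.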